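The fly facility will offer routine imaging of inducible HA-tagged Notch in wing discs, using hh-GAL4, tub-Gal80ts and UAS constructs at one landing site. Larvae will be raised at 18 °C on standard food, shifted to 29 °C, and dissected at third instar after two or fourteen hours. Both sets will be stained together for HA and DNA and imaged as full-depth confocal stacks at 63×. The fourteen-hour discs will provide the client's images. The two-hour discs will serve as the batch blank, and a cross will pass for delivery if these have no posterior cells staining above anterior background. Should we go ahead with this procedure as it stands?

I need the blank to be a sample in which a correctly working cross makes no detectable HA-Notch. The question is whether two hours at 29 °C meets that requirement.

The staining comparison looks sound. Both sets are processed together, the common landing site limits position effects, and hh-GAL4 leaves the anterior compartment as an internal reference. Endogenous Notch carries no HA, so it won't contribute. Fourteen hours should be enough to give useful images.

The short time point is less secure. Gal80ts systems take many hours to reach full output, which makes two hours tempting as a negative, but the time to full expression is much longer than the time to first detection. GAL4 is already present, and repression starts to lift as the larvae warm. From memory, target transcripts can rise within about an hour. Notch is a long protein, but translating it takes minutes, and HA staining needs neither fluorophore maturation nor delivery to the surface. Newly made protein in the ER would count. I can't say that every disc will be positive by two hours, but I have no grounds to expect them all to be empty.

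The acceptance rule makes this matter. Full-depth stacks at 63× are well suited to finding a few early responding cells, and any such cell fails the cross. I couldn't tell those cells from true leakage at 18 °C, so good crosses could be rejected. Meanwhile, a cross that induces poorly or not at all would pass most easily.

I would not go ahead as written, because there is a real risk that the blank contains properly induced protein. I would replace it with siblings kept at 18 °C until dissection, matched by developmental stage and stained in the same batch, and pass a cross when those are clean and the fourteen-hour discs show clear posterior HA.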